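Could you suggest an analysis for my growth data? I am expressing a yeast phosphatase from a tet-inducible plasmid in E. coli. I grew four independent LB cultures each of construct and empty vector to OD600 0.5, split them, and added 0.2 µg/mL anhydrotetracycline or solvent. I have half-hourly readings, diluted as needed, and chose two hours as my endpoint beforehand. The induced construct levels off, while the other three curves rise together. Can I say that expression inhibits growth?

Yes, the ordinary comparison with the empty vector suits these data. That comparison becomes unreliable when anhydrotetracycline is supplied at inoculation, because the vector alone can then slow the cells and obscure an insert's contribution. You induced at 0.5, and your induced empty vector keeps pace with its solvent partner. Your reference is sound, and there is no reason to redo the experiment.

Work out the doublings in every flask as log2(two-hour OD / OD at induction). Subtract each solvent half's value from that of its induced half. This leaves four differences for the phosphatase and four for the vector. Compare those sets, for example with Welch's t-test, and report the gap in doublings with its confidence interval. A clearly more negative value for the phosphatase supports your claim.

Show the complete curves beside that estimate. As with any turbidity assay, look at some cells under the microscope, since filaments distort the readings. You can then report growth inhibition in this host and medium.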